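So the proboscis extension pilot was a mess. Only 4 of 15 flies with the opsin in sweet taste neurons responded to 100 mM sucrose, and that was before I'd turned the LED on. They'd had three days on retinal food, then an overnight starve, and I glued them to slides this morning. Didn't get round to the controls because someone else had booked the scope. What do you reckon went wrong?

Assuming it's a silencer such as GtACR1, my best bet is that the microscope or room light was already activating it. Retinal-fed flies are very sensitive, and a dissecting lamp can easily be enough. Without controls, though, ordinary preparation problems are nearly as plausible.

1. Stray light may have silenced the neurons. Keep vials in foil, mount under dim light, and score under infrared, or dim deep red for GtACR. If the opsin is CsChrimson, use infrared, since red activates it and prolonged activation could blunt responses.

2. They may not have been hungry enough. Overnight can be marginal, and 100 mM is only a moderate stimulus. Starve for 24 hours on wet tissue, adding retinal to the water, and include 500 mM sucrose as a positive control.

3. Mounting may have left them in poor shape. Use brief cold anaesthesia rather than CO2, keep glue off the legs and proboscis, and allow one to two hours of recovery in a dark, humid box. Let them drink water to satiety before testing.

4. Least likely, strong opsin expression may impair the neurons even in darkness. Rearing cooler or using a weaker UAS line should help.

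One session should separate these. Mount 15 to 20 each of retinal-fed experimental flies, no-retinal siblings and both parental controls. Test them under infrared or deep red first, then under the lighting you used today. Give three touches per concentration about a minute apart, always to the same site, rinsing between them and not letting the flies drink the sucrose.

If only the retinal-fed experimental flies drop under the lamp, it's the light. If everyone is poor, it's hunger or mounting, with good responses to 500 mM favouring hunger. If the opsin flies alone fail in darkness, look at expression.

Aim for roughly 70 to 80% responding at baseline before bringing in the LED. If the scope is booked again, a USB macro camera with infrared illumination and no infrared-blocking filter will do.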